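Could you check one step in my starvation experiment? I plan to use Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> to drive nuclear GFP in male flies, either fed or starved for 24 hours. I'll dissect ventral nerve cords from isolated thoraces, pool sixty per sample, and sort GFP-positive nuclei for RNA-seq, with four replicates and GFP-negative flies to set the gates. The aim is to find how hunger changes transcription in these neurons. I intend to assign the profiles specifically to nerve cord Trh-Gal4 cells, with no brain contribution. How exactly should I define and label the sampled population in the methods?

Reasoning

Which cells turn green? Flp removes the Gal80 cassette where tsh-LexA has been active. Trh-Gal4 can then drive nuclear GFP in those cells and their descendants. The excision is permanent, so the label reflects a history of tsh-LexA activity and need not mean adult expression.

Could that history include brain cells? It might, but would their nuclei reach the sorter? The cords come from isolated thoraces, so brain cell bodies are already gone. Descending axons remain, but they have no nuclei. Their RNA could add a trace of background, which nuclear sorting should keep very small. The dissection therefore secures the anatomical claim even if the genetic restriction is imperfect.

Could starvation change which cells are collected? It could alter driver activity. However, GFP is stable relative to a 24 hour fast, and most excision should have happened earlier. I expect much the same population in both groups. The GFP-negative flies deal with autofluorescence, and pooling sixty cords averages out variable excision.

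Can I call these all the serotonergic neurons of the cord? That would go too far, because Trh-Gal4 lines need not match serotonin staining exactly. But the proposed claim names the driver, so it does not depend on that match.

I am confident that the assignment is sound, and I would proceed unchanged. I would label the samples "VNC Trh-Gal4 nuclei" and give the full genotype with the driver's stock identifier. For the methods, I would write: "We profiled GFP-positive nuclei sorted from ventral nerve cords of fed or 24 hour starved adult males. Nuclear GFP was driven by Trh-Gal4 in cells in which tsh-LexA-driven Flp had excised the tub>Gal80> cassette. Cords were dissected from isolated thoraces, excluding brain nuclei. Each of four replicates per condition pooled sixty cords, and gates were set using GFP-negative flies."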